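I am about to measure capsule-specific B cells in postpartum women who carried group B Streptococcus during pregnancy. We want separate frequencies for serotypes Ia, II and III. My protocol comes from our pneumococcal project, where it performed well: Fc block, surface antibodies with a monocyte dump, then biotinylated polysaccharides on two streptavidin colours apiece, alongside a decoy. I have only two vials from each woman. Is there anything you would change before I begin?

The important change from your pneumococcal probes is that these capsules are sialylated. Some B cells appear to hold them through Siglecs, and will look convincing despite your dump, decoy and paired colours.

Insert an incubation with 10 µg/mL unlabelled anti-Siglec-9 just ahead of the multimers. Give each serotype a unique pair, and score only cells carrying that pair with no additional probe colour. Gating alone could throw away specific cells that also bind through Siglecs. As the supporting evidence is slim, first check on spare cells that blocking reduces multi-serotype staining and preserves single-serotype populations.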